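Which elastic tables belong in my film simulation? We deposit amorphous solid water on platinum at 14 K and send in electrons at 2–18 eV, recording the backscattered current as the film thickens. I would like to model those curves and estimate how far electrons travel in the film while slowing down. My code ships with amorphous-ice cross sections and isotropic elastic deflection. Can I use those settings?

Keep the ice cross sections and isotropic deflection. Trouble arises when they are transferred to liquid water, where they scatter too weakly and stretch thermalization distances, especially below 20 eV, beyond what rescaling can repair. That calls for liquid mean free paths with matching angles, checked against photoinjection and radiolysis, although reports are mixed.

Your target is itself amorphous ice, probed by backscattering, just as the tables were measured. Run them unscaled, include your film thickness and substrate boundary, and check the predicted current against your own thickness series.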